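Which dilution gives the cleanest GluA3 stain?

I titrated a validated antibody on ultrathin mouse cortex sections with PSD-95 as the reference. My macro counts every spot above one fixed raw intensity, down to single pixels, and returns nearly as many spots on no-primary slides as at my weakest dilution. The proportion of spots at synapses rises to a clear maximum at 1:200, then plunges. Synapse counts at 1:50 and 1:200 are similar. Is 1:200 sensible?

Yes, use 1:200. Looking for a peak becomes misleading when synaptic and nonsynaptic spots disappear together, as they can with normalized, size-filtered detection. The proportion then stays level while synapses go missing.

Your macro instead applies a fixed cutoff and counts specks that appear without any primary antibody. That background remains as real labeling fades, so the plunge means just what you would expect. Divide synaptic spots by total spots and take the clear maximum, as you did. Your synapse counts confirm that this choice costs little sensitivity.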